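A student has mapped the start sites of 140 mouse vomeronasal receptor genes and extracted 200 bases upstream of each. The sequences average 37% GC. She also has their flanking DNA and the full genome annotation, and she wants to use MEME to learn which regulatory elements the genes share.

**What could she miss with flanking DNA as her only background?**
She could miss real AT-rich motifs, such as homeodomain sites, which look unremarkable against AT-rich DNA.

**How should she search?**
She should run MEME twice, changing only the background from flanking DNA to all mouse promoters, and pool the candidates.

**How can she then weed out compositional artifacts?**
She should test whether sites outnumber those in dinucleotide-preserving shuffles, concentrate near start sites, and are more conserved than other promoter bases. Motifs passing all three tests after multiple-testing correction take priority.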